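When does a positive identification identify the wrong thing?

Biologists converting rat fat-derived cells into the cells that insulate nerve fibres often score success with a marker called O4. Yet one of the reprogramming factors switches on O4 by itself, without completing the conversion. Counting stained cells therefore flatters an inadequate recipe.

Immunologists, meanwhile, commonly recognise macrophages by the protein CD64. In the yeast-infected mouse tongue, some dendritic cells carry it too. A brief treatment meant to remove macrophages removes those cells instead, for unknown reasons, and the consequences are easily pinned on the wrong type.

Both markers earned their reputations in other company. Used among new neighbours, they gather several populations under one name. Now take an archaeological project.

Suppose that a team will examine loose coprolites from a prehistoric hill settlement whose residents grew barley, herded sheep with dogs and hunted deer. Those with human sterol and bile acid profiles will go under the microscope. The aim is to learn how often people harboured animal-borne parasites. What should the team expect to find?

The lipid profile is their O4 or CD64, and dogs are the neighbours that may share it. If so, scavengers' parasites will enter the human record, and the residents will probably look more infected than they were. Nobody can say by how much. The evidence is scant, and the suggestion that dogs acquire the profile by eating human food or excrement is untested.

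Still, a coprolite can have clearly human lipids and be rich in dog DNA, so the team should check the host before interpreting any eggs, even in unremarkable specimens. A quarter of a gram from the interior and a few million shotgun reads can reveal dog DNA. They should confirm that it bears ancient damage, compare dog and human counts with blanks and soil, and leave dog-dominated specimens out of human totals as possibly canine.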